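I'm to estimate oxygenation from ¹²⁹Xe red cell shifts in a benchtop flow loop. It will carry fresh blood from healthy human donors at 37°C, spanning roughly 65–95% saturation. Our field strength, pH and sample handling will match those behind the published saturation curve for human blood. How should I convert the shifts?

I'd be leaning on someone else's calibration, which misleads if my material differs from theirs in a property it relies on. That's how a moisture percentage suited to artificial soil leaves worms short of water in finer-pored natural soil.

With xenon, pigs would be the trap. Their red cell shift falls as oxygenation rises, apparently by about 2 ppm from 40% to 100% oxygen even after saturation, so they need their own calibration against arterial oxygen pressure.

But my blood is human, under matching conditions and below full saturation. This is the very case the curve describes. I'll fit the red cell peak and read saturation from the published curve, with a higher shift meaning more oxygen.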